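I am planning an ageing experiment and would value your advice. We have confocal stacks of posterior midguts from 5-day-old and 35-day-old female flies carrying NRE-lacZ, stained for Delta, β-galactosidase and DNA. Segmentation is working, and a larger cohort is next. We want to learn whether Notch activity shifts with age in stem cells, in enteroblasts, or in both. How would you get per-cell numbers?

Change to E(spl)mβ-lacZ before you age that cohort. NRE-lacZ, also called Su(H)GBE-lacZ, reports enteroblasts well but misses the low activity in normal stem cells. Your young stem cell baseline would therefore be mostly noise. With mβ, expect generally faint stem cells and far brighter enteroblasts.

At each age, include reporter-free flies and reporter flies expressing Notch RNAi through esg-Gal4 with temperature-sensitive Gal80. Keep all groups at 18°C, then at 29°C for up to a week before dissection, and match reporter dosage. The faint signal should essentially disappear after knockdown. Also confirm it in normal stem cells lying away from bright enteroblasts.

Assign identities using cell size, Delta and esg-driven GFP, taking extra care in old guts, where markers can overlap. Choose imaging settings for the stem cells, adding a lower, cross-calibrated exposure if enteroblasts saturate. Take each eroded three-dimensional mask's mean, subtract the median of matching reporter-free cells, and plot everything without thresholding.

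Interpret differences as accumulated reporter expression, because β-galactosidase is stable and a linear response has not been established.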